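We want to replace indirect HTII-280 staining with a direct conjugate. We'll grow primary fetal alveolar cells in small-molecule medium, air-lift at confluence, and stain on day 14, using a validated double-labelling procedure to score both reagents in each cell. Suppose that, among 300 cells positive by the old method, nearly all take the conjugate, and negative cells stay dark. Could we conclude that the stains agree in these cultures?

Your timing moves the culture to maturing conditions before one of its populations has built up. Type II cells accumulate after confluence, and better submerged, so these inserts may well hold fewer than they would after 7–14 days under medium.

That would matter if your conclusion rested on their abundance. It rests instead on whether two labels coincide within individual cells, and you will have 300 positives however many fields it takes to find them. A cell that never arose is missing from both channels equally.

So yes, that result would show agreement. Lift at confluence and stain as planned.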